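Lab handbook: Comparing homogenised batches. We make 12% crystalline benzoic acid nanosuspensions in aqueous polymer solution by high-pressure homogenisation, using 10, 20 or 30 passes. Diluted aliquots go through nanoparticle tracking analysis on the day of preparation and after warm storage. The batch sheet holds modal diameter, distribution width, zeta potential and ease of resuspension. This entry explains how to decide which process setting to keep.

1. Inspect fresh, shaken, undiluted material by light microscopy at 200× and 500×. Tracking follows diluted nanoparticles and can miss rare, settling crystals.
2. Fail any batch with needles longer than 2 µm, because acceptable size, charge and resuspension do not exclude crystal growth.
3. Seal the others, hold them for ten days at room temperature and 40 °C, and inspect again. Fine particles dissolve and feed larger crystals, especially when warm, so 30 passes may be the riskiest setting.
4. Compare tracking results only among needle-free batches, since the others have already recrystallised.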